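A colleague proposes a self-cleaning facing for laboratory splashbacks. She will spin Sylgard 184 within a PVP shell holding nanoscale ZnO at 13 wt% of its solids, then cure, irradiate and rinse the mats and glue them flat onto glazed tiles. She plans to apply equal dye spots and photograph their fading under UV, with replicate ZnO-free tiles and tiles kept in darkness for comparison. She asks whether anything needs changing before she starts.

A quick rejection of this recipe would mistake a problem for filters for a problem with every use. ZnO at 5–16 wt% of the shell solids does turn these silicone mats into nearly airtight films after curing, UV and washing. For a mask or vent, she would need to spin without particles and attach them once the fibers were cured and clean. Her mats will be glued to glazed tile, however, and both the dye and the light arrive at the exposed face. Losing airflow costs her nothing.

Her comparisons fit the question. The ZnO-free tiles reveal fading caused by the lamp alone, while the dark tiles reveal changes that need no light. She should hold the camera settings and illumination constant and express each spot's intensity relative to its starting value. Much of the ZnO leaves during rinsing, so 13 wt% should be recorded as the starting shell composition.

The plan is approved with the ZnO in the shell, and she can begin spinning.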